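Turning something off may leave enough running to spoil a baseline. I've been reading about plant cells with an inducible gene for auxin synthesis. Even uninduced, they can make enough hormone to boost callus growth, hiding the benefit of the gene. Cells lacking it supply the honest reference.

Deuterium imaging has a similar trap. Extinguished room lights can still contribute radio noise, probably from energized power supplies, so the quiet reference requires opening the breaker. Both cases call for removing the source altogether.

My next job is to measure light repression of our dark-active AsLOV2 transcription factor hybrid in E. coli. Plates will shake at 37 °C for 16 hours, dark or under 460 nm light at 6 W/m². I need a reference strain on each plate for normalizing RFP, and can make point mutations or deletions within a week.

My instinct is C450A, but that would leave the sensor in place, like the uninduced gene or the connected lamp. Any remaining response would enter my denominator. With reference and sample falling together, I'd divide away real repression.

And C450A hybrids do switch off under this schedule, probably by flavin photoreduction. I can count on the mutation for a short spell on the bench, but should expect lit-state behavior overnight. I'll delete the whole insert for my reference, add a factor-free strain for background, normalize to density and check that lit and dark cultures match in temperature. C450A can serve as a reference only at exposures where a time course shows it unresponsive.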